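# Scoring a virus resistance transgene one symptom at a time

In Arabidopsis Col-0 infected with cabbage leaf curl virus, a transgene expressing the long isoform of the Pla-1 immune receptor AT1G31540 greatly reduces yellowing and cuts viral DNA roughly tenfold or more through two weeks, yet leaves curl almost as much as in susceptible controls. Curling may need less virus than yellowing does, but this has not been shown.

When testing a candidate gene, it is tempting to reuse the combined severity scale from mapping and expect donor-like health. If either symptom can set the score, established curling alone gives a green plant 3 out of 5, so you could discard a working gene. Separate scoring is a workable alternative, though not proven better by direct comparison.

1. Grow about ten plants per independent line at 20°C with 8-hour days. Include infected susceptible controls, preferably empty-vector lines, and mock-inoculated plants of each line.

2. Score yellowing and curling separately: 1 for absent, 2 for very mild, 3 for established in at least two leaves, 4 for more widespread, and 5 for severe almost throughout.

3. Score at 10, 14 and 28 days after inoculation. Small curling differences can vanish by two weeks, and protection against yellowing weakens by four weeks, occasionally sharply. Compare each symptom with controls by Mann–Whitney test.

4. Measure viral DNA in young leaves and shoot apices at 8 and 14 days, using qPCR with a plasmid standard curve. Express load as copies per picogram of total DNA, and divide control load by line load to get the fold reduction.

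5. If you inoculated with Agrobacterium, confirm protection by bombardment to rule out blocked delivery.

6. Before trusting a negative result, check the splice isoform and protein accumulation. The short Pla-1 isoform makes protein without protecting, and a transcribed construct can yield no detectable protein.

The split is known for one tagged cDNA driven by the UBQ1 promoter. It may depend on the construct or background, since Pla-1 × Col-0 progeny homozygous for the native resistance locus average only mild disease. Whether it extends to native-promoter constructs, other resistance genes or crops is not established.

To choose a scale, compare the two symptoms in your first infection. If they move together, keep the combined scale. If they diverge, keep separate scores: lower viral load then supports partial resistance, while unchanged load suggests tolerance. If mocks also curl, suspect the transgene. If you cannot make this comparison first, score separately.

Accept a gene as conferring resistance when independent lines show less virus and at least one reduced symptom, even if they are sicker than the donor.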